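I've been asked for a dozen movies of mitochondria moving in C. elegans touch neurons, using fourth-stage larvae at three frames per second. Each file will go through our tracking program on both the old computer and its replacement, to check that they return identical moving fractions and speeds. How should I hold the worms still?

Levamisole is the obvious choice, though it means drugging the cells I'm watching, and anything given to help observation may shift the process observed. Here, 3 mM roughly doubles the moving fraction relative to drug-free membrane restraint, even in the same device, and lowers anterograde speed by about a quarter.

For that to mislead me, I would have to call the values normal, or compare animals restrained differently. But I'm comparing each file with itself. Whatever the drug does is already in the pixels that both computers receive, so it cannot make them disagree.

I'll mount the larvae on agarose with 3 mM levamisole as usual, use identical tracking settings, and compare the outputs file by file.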